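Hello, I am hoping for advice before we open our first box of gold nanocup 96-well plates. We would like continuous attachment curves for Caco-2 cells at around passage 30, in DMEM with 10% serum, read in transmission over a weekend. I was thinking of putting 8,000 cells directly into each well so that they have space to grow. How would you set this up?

These sensors detect only material very near the gold, so your curves depend on having enough well-attached cells. Your 8,000 would give a sparse signal; use 20,000. First coat the wells with 100 µg/mL polyethyleneimine (PEI) for two hours at 37°C, then wash away the toxic excess twice with sterile water. Caco-2 attachment and signal on PEI exceed those on plain gold, collagen IV or poly-L-lysine. Not every lab gets the same result, so leave three seeded wells uncoated this weekend. Stay with PEI if it improves coverage and signal and your cells remain viable.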